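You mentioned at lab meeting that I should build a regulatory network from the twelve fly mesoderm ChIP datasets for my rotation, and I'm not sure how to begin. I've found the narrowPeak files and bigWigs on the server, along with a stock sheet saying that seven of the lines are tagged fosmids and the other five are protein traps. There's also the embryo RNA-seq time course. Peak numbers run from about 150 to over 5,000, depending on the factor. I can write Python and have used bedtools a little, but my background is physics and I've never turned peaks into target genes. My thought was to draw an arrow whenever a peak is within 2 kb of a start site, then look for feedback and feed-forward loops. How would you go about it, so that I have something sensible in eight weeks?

Your 2 kb rule is a reasonable baseline, but clean the peaks first. Fly embryos have HOT regions, bound by almost every factor, which manufacture loops.

1. In weeks 1 and 2, check genome builds, stages, controls, replicates and motifs, and browse the bigWigs. Peak counts may reflect ChIP quality.
2. In week 3, remove blacklisted regions and flag peaks shared with unrelated modERN factors. Real mesoderm enhancers can bind many of our twelve. For each fosmid line, exclude peaks within its clone's genomic coordinates, where extra copies can fake self-loops and arrows to neighbors despite controls. Restore only those with independent support, like a strong summit motif.
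3. In weeks 4 and 5, assign peaks to genes expressed at that stage, adding REDfly enhancers for distant targets. Check known links, such as Twist regulating Mef2.
4. In weeks 6 and 7, compare loop counts with degree-preserving random networks, with and without flagged peaks, at 2, 5 and 10 kb.

Spend week 8 writing up, treating surviving arrows as candidate regulation.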